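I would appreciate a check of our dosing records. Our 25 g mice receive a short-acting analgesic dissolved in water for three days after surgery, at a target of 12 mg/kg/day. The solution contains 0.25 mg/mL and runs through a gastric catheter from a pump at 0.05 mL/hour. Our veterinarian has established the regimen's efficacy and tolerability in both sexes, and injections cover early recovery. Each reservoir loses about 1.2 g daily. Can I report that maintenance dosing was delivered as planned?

Most people would first multiply concentration by daily volume and divide by body weight, and that is the right calculation here. Taking 1.2 g as 1.2 mL, you have 0.25 × 1.2 ÷ 0.025, which equals 12 mg/kg/day.

A daily total becomes misleading when mice dose themselves with a rapidly cleared drug from a bottle. They drink mostly in the dark, so levels sink during the day. Meloxicam, for example, halves about every 2.3 hours, and can leave such gaps even at an intake that causes serious gut injury.

Your pump supplies the same amount at noon as at midnight. Drinking habits do not control delivery, so there is no daytime pause for the drug to bridge, and you have no reason on that account to change the route or add blood sampling.

Calculate the dose for each animal from its own weight and reservoir record. Confirm that the routine logs show no leaks, blockages or stoppages, and continue your normal pain and welfare checks. You can then report that maintenance dosing met the target.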